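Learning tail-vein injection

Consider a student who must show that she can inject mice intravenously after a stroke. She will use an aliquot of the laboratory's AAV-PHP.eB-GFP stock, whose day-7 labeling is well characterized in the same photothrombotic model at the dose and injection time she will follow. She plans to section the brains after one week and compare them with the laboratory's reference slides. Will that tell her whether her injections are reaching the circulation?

It will. The value of a reporter depends on what it is asked to predict, and here it need only reproduce its own behavior.

Trouble arises when a reporter stands in for another construct delivered through the blood to injured tissue. One week after a stroke, endothelium accounts for about half the cells labeled by intravenous PHP.eB-GFP, but only about one in a hundred of those labeled by NeuroD1-GFP, even with capsid and promoter unchanged. Anyone planning around the second vector's labeling must pilot that vector in injured animals.

The student is making no such prediction. Her stock, model, dose and schedule all match the reference, leaving her technique as the thing under test. A group given a therapeutic construct would cost animals without helping to assess it.

The ordinary procedure is therefore appropriate.

1. Thaw and dilute the aliquot according to the reference protocol, so that handling does not change the effective dose.
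2. Warm the tail and inject a lateral vein at the established time after stroke. Record any resistance, swelling or leakage, which suggests that fluid has missed the vein.
3. Collect the brains on day 7, then fix and section them as the reference brains were prepared.
4. Confirm that each has the expected lesion. Injury affects this reporter's pattern, so a failed stroke should not be mistaken for a failed injection.
5. Image matching regions with the reference settings, and compare the brightness and extent of GFP with the established range.

Plentiful vessel labeling near the lesion is expected, along with mainly neuron-like cells in the other hemisphere. Faint or absent signal throughout the brain suggests incomplete delivery and should be read alongside the injection notes.

She should proceed with the GFP stock alone and count an injection as successful when its labeling falls within the reference range.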